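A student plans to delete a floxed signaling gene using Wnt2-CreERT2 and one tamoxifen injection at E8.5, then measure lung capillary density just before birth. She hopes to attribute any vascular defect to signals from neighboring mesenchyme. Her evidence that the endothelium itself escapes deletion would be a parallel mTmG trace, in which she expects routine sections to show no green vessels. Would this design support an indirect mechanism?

She should establish whether endothelium belongs to the targeted lineage before calling any defect indirect.

**1. Why would unlabeled vessels be insufficient?**

Under these conditions, mTmG typically marks less than a tenth as many lung cells as R26R-EYFP. The lineage does include capillary endothelium, which mTmG tracing can miss. A defect could therefore reflect gene loss within the vessels.

**2. How should she check the trace?**

She should first take confocal stacks of endomucin-stained 150 μm slices. If vessels still look unlabeled, she should breed the driver to EYFP/mTmG mice, induce two or three litters, and leave one untreated. She then compares littermates by flow cytometry, with separate GFP and YFP filters, and by matched vessel imaging. Without leak, a fate seen with only one reporter is being missed by the other.

**3. What should she claim meanwhile?**

She can say only that endothelial label was "not detected." She should keep both mechanisms open, trace with EYFP, and test deletion of her own gene directly in sorted endothelial cells.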